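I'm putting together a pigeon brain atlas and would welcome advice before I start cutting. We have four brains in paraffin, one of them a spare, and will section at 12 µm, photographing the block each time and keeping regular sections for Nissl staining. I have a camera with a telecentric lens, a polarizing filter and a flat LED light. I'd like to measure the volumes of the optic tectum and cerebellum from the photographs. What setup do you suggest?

The natural first attempt is a head-on photograph, but tissue visible through the wax would enlarge your outlines. Exact Brewster illumination removes that problem while leaving mostly knife marks, so plan to offset the light slightly.

Using the spare, put the light and camera on opposite sides, about 57° from normal, with the filter passing s-polarized light. Expose cerebellar gray and white matter. Now raise only the light a few degrees and aim it down at the block, keeping the filter on.

Try several positions on that face. Go farther if stripes overwhelm the anatomy, and come back if submerged folia appear. Secure the light where contrast is best without noticeable show-through, accepting some streaks. Only then set thresholds, because gray and white matter can trade brightness.

Correct foreshortening with a photographed grid, align along the microtome's travel, and reduce streaks by column normalization or Fourier masking. Support for this lighting is qualitative and may not carry over to birds, so check resliced views for smearing and compare outlines with your Nissl sections before measuring.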